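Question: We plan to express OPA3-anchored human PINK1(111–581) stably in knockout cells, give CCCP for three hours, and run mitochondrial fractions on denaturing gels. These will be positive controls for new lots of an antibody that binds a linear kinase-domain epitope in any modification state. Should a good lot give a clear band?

Best answer: You are counting on a protein delivered by an artificial route. That causes trouble when arrival is taken as proof of function, since a later activating step can fail unseen. Your fusion can indeed accumulate without detectably phosphorylating ubiquitin or Parkin, even after CCCP. Activity is better predicted by delivery through the TOM import complex, with the helix starting at Ile111 intact. Labs differ on anchored fusions, so anyone who needs the activity should check phospho-Ser65 ubiquitin.

Your antibody, however, only needs its epitope on the membrane, and an idle kinase supplies that as well as a working one. This fusion accumulates well, so expect a clear band at its predicted size. Load equal amounts beside the parental knockout, and compare the lots as usual.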